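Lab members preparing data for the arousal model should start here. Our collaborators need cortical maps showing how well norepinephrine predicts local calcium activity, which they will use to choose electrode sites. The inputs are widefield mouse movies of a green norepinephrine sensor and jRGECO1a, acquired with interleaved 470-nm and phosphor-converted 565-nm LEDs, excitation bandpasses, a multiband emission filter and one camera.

1. Mount a 450-nm longpass on the 565-nm LED. Its 425-nm side peak can escape the bandpass and excite the green sensor, so the model could partly predict that sensor from itself.
2. Record a green-only animal with and without the longpass, because the leak's size cannot be assumed. Red-frame dimming beyond normal filter loss reveals it.
3. Reacquire affected sessions, since shared sensor and hemodynamic fluctuations could misdirect electrode placement.
4. Unmix and fit maps only afterward, because subtracting red from green requires uncontaminated red frames.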